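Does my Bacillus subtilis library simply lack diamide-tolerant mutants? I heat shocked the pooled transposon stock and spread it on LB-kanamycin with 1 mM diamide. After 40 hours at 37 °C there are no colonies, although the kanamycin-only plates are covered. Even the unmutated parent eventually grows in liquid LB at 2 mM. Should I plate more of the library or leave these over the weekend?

Lower the dose first. Even 400 µM can prevent colonies when broth cultures recover from 2 mM, probably because suspended cells deplete diamide together while agar keeps feeding it to isolated ones. Your blanks therefore say little about the library.

Repeat the same plating on fresh agar containing 0, 50, 100, 200, 300 and 400 µM. Use whichever gives separate colonies without satellites after 40 hours. About 200 µM is a reasonable guess, and 100 µM may be too permissive, but your strain could differ. Waiting longer risks spontaneous mutants.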